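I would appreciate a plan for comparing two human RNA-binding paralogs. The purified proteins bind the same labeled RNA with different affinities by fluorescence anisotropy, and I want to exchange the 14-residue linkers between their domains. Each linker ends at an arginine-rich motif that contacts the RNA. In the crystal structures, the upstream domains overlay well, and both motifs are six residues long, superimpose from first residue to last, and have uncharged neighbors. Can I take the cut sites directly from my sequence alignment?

The standard design trades equal stretches read from an alignment, and its weakness appears when the adjoining charged motifs differ in length. A surplus donor arginine can then pass for linker and alter binding in its own right. Such pairs need their motifs aligned whole, with an internal gap in the shorter, and the cut placed outside them.

Your motifs each span six residues, and the structures establish both edges. There is no surplus arginine, so you can use your alignment as it stands.

1. Exchange the 14 residues between the last equivalent position of the upstream domain and the first position of the motif.
2. Sequence the constructs through both joins to confirm the cloning.
3. Purify the chimeras and parents by the same procedure, and measure their concentrations.
4. Titrate all four against the same RNA stock in the same buffer, and fit the dissociation constants.

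You need no additional constructs with shifted endpoints. A reproducible affinity difference between a chimera and its recipient parent can be read as a consequence of the linker exchange.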